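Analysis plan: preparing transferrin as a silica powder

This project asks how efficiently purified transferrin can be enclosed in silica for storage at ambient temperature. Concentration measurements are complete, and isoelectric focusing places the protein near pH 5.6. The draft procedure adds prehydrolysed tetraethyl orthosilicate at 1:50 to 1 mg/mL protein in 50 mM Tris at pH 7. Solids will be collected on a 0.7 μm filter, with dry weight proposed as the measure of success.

Because transferrin is acidic, the draft buffer risks yielding virtually no collectable powder. Our lead condition will instead be 50 mM glycine alone at pH 7.4, checked for drift, which can give nearly full capture. Its generality is uncertain, so we will run it beside Tris at 1 mL, with protein-free blanks.

After one hour, we will centrifuge at 14,500 × g and wash with water. The endpoint will be the fraction of input protein absent from supernatant and wash combined. Weight alone cannot establish success, since additives such as magnesium can increase precipitation while capturing little protein.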